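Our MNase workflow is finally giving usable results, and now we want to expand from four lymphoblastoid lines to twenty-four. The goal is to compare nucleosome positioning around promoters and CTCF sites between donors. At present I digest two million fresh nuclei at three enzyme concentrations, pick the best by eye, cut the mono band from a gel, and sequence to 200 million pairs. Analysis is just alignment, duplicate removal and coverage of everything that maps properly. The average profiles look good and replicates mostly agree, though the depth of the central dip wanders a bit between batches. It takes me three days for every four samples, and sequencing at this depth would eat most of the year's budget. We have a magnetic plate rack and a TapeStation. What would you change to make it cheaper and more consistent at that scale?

I'd sequence less, replace the gel with beads, and choose digests by a measured criterion. For average profiles across thousands of promoters or CTCF sites, 30 to 50 million pairs per library is usually plenty. Check by downsampling your existing data to 10, 25 and 50 million and seeing where donor differences stabilise. Spend some of the savings on two independent cultures per donor. If you need individual loci, use capture on pooled libraries instead, because shallow genome-wide coverage gives only a few fragments per nucleosome.

The wandering dip most likely reflects variation in digestion and gel cutting. Both change how much you recover of fragile nucleosomes and non-histone footprints, including CTCF complexes. Plot dip depth against median insert size in your current libraries, then reanalyse using only 140 to 160 bp fragment midpoints. If the batches converge, you have much of the fix already. Use that window for promoters, subsample to matching length distributions if necessary, and analyse short fragments separately.

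At CTCF sites, light, unfixed digests can leave central fragments of about 122 to 137 bp that tail into that window, so binding differences could pass for nucleosome differences. This varies with protocol, so plot length against distance from the motif first. If you see that cluster, track it separately and use about 162 to 188 bp for the flanks in every donor, provided your digest and sequencing depth leave enough long reads. You'd need H3 and CTCF ChIP to say what the cluster contains.

At the bench, harvest at a consistent density and freeze counted aliquots of one million nuclei, checking frozen against fresh once. Use one aliquoted MNase lot with fixed time and temperature. Run two concentrations in strips or plates and take whichever is closest to 75 to 80% mononucleosomes on the TapeStation, repeating any outside about 70 to 85%.

After RNase, proteinase K and cleanup, try about 0.8x SPRI beads to remove long fragments, then bring the supernatant to 2x. Calibrate this on a spare digest, and let the computational filter remove residual dinucleosomes. Use unique dual indexes, about six PCR cycles and paired 50 bp reads. Twelve to twenty-four samples per batch should be manageable.

Randomise donors across batches, split their replicates, and include one reference line every time. Correct for allelic mapping bias with WASP if you compare genotypes. Pilot everything, including the length windows, on your original four lines before committing the other twenty.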